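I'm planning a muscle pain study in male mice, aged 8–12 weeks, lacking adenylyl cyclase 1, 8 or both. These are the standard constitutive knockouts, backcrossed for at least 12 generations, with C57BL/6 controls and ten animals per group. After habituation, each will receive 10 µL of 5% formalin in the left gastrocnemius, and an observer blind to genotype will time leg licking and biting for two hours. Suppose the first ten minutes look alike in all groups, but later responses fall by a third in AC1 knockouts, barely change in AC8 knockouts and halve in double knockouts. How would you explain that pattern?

The first minutes after formalin mainly reflect direct activation of nociceptors. Later licking and biting depend on continuing inflammatory input and on sensitization in the spinal cord and forebrain. AC1 and AC8 are stimulated by calcium and calmodulin, so they link sustained neuronal activity, including NMDA receptor activation, to the cAMP signalling that strengthens synapses.

Since licking is a movement, could the knockouts simply be less able to do it? An impairment large enough to halve the response should also reduce licking in the first ten minutes, which requires the same movements of the same animals. That response is intact, and these lines have no gross motor disability, so poor movement is an unlikely explanation.

The differences between genotypes fit the enzymes' properties. AC1 is the more sensitive to calcium, and losing it removes a contribution that AC8 cannot fully replace. Losing AC8 costs little while AC1 remains. The further fall in double knockouts suggests that AC8 provides some backup, provided the direct comparison with AC1 knockouts supports that difference.

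The pattern therefore indicates that neither enzyme is needed for acute muscle nociception, while calcium-stimulated cAMP production drives a substantial part of persistent inflammatory muscle pain, most likely through central sensitization. AC1 is the main contributor, and AC8 has a smaller role that appears when AC1 is absent.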